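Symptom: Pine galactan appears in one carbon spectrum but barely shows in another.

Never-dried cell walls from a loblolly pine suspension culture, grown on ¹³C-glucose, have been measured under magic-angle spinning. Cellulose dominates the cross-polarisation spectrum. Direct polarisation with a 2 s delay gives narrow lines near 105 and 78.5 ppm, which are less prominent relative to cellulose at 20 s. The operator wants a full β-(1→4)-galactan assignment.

Such spectra arise when a polymer moves rapidly within a more rigid wall. Motion averages the dipolar couplings needed for cross polarisation, narrows the lines and helps the carbons recover between scans. Fast recycling therefore favours mobile galactan while suppressing slowly relaxing cellulose.

Conifer galactan does become hard to assign in compression wood, where it is relatively immobile and disordered and its broad signals overlap cellulose. That material calls for short-mixing spin diffusion spectra and subtraction of opposite-wood slices. Here the sample consists of cultured primary walls, and the narrow lines favoured at 2 s show that its galactan is mobile. Nothing needs correcting.

Proceed with direct-polarisation INADEQUATE at the 2 s delay. Bonded carbons share a double-quantum coordinate equal to the sum of their shifts. Begin at C1 near 105 ppm, find its C2 partner, and follow successive pairs through C4 near 78.5 ppm to C6 near 62 ppm. Confirm galactose by sugar analysis, and avoid reading composition from these intensities, since the experiment favours mobile components.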